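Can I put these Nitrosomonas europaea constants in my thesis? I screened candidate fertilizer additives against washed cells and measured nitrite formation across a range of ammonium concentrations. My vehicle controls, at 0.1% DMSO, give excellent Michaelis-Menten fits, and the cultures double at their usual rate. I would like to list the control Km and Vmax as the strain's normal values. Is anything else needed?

You need solvent-free curves. Even with good fits and unchanged growth, 0.1% DMSO can cut both apparent Km and Vmax by around a tenth to a third. Your species seems less susceptible than Nitrosospira multiformis, but labs disagree, so test it yourself.

Split four independent washed cultures and measure to saturation with and without DMSO. For each parameter, calculate a 95% interval on the paired log ratios, then exponentiate. Reuse the controls only if both intervals fit your preset tolerance. Otherwise, label them solvent-specific and give the solvent-free estimates as normal.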